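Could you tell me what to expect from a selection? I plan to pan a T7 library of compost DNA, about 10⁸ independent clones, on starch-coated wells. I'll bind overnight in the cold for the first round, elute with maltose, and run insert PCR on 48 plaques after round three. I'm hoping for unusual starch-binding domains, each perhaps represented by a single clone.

Your finish line is a conventional one, while your targets start unusually far from it. Whenever a test ends on a schedule suited to easy cases, those still making progress get counted with those that never will. Certain Toxoplasma mutants, for instance, survive a drug but grow too slowly to clear visible patches in host cells within the usual week. They seem dead until about day twelve.

Your equivalent of that week is three rounds. Expect an assortment of background inserts, and almost certainly none of your single-clone binders, which could persuade you that the compost has nothing new.

The size of the shortfall is particular to this method. T7 panning on glycans can enrich only about 15-fold per round, even with multiple displayed copies and sugar elution. That estimate rests on one lectin, but it would leave your clone at one in 30,000 after three rounds, and reaching 10% would take six or more. Plan eight, starting with about 3,000 copies per clone. Save every round, look for recurring insert sizes in the later ones, and sequence those.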